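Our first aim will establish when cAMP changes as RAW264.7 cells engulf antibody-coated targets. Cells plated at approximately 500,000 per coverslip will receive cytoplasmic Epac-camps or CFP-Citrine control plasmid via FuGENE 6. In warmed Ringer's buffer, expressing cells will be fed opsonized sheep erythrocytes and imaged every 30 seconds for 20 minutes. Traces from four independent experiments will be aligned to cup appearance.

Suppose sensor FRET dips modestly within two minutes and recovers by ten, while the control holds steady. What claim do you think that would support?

This would support the claim that cytoplasmic cAMP rises transiently during engulfment of antibody-coated targets, beginning within two minutes of cup appearance and returning to about baseline by ten.

Epac-camps loses FRET on binding cAMP, so a dip means a rise. Changes in cell shape, pH or bleaching could also alter the signal, but these should affect the CFP-Citrine control too, and it holds steady. Sampling every 30 seconds is adequate for an event lasting several minutes, and alignment to cup appearance keeps asynchronous uptake from blurring it. If the dip is consistent across the four experiments, it establishes the timing that this aim seeks.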